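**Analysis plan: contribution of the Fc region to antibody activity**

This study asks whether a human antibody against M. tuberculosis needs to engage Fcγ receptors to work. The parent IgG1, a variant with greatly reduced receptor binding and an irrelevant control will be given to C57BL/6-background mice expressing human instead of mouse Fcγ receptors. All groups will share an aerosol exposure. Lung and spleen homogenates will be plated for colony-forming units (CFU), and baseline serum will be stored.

**Endpoint.** The primary outcome will be lung log10 CFU on day 21. The two-week harvest customary for wild-type mice will not be carried over, because untreated humanized mice can have lower burdens then and catch up by week four. Low counts could compress the differences among arms and make receptor binding appear dispensable.

**Dosing.** Each animal will receive 50 μg intraperitoneally on days −1 and 10 to sustain exposure. Harvest should precede the anti-human IgG response, expected at four to five weeks. Terminal titers will be checked against baseline.

**Statistics.** Sex-balanced groups will contain about 16 × (SD/difference)² animals for 80% power, using the humanized line's SD and the smallest parent–variant difference of interest, both in log10 CFU. Arms will be compared by Tobit regression, with undetectable counts left-censored. Spleen counts will be secondary.

**Validity.** Evidence for this timing is limited to one laboratory and the Erdman strain. Resources permitting, we will first compare untreated humanized and wild-type mice at two, three and four weeks. A null result will be interpreted only if control burdens left the target reduction measurable.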